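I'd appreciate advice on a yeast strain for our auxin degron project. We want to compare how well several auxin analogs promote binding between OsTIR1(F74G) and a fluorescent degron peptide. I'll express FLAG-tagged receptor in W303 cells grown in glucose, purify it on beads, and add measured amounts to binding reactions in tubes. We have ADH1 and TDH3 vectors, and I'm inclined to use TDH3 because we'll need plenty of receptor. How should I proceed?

Use TDH3. Your cells are a source of purified receptor, so strong expression is the sensible starting point.

The case against TDH3 arises when the receptor has to degrade a tagged protein inside living yeast. For abundant targets, ADH1 already supplies enough. More receptor depletes no better, can increase loss before auxin is added, and leaves a larger fraction of some targets. Your receptor will meet its degron only in a tube, at a concentration you set, so none of that bears on the choice of production strain.

1. Transform the TDH3 construct and check a few clones on an anti-FLAG blot for full-length protein.
2. Grow a small culture in glucose, lyse it cold with protease inhibitors, and clear the lysate. Compare the soluble and pellet fractions, since soluble receptor is what you can recover.
3. Scale up the best clone. Bind the cleared lysate to anti-FLAG beads, wash, and elute gently with FLAG peptide to preserve activity.
4. Check purity on a gel and estimate receptor concentration against protein standards. Divide the preparation into aliquots so that all analogs are compared using the same batch.
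5. Confirm activity by showing that adamantyl-auxin increases binding to the degron peptide. Include reactions without receptor and without ligand to measure background and ligand-independent binding.
6. Hold receptor and peptide concentrations constant, titrate each analog with the solvent matched across tubes, and let binding reach equilibrium. Keep the receptor concentration low enough that it does not take up much of the added ligand, then compare the concentrations giving half-maximal binding.

Start with the TDH3 vector, and size the culture from the soluble yield of your small preparation.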